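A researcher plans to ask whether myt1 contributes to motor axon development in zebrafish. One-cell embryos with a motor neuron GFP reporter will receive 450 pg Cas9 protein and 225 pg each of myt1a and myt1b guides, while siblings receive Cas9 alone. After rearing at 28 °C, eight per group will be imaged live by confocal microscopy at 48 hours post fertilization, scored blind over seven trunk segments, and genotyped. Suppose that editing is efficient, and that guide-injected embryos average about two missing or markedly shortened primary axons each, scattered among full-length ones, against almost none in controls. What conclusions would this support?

Your readout is GFP filling an axon, so a gap could mean that the axon failed to grow, that its neuron is absent or unlabeled, or that it has not grown yet. The last possibility deserves a look, since injection can delay development. However, primary motor axons leave the cord at roughly 17 to 24 hours, so leaving them missing or markedly short at 48 hours would take a lag approaching a day. That would be obvious from pigmentation and body shape, and it would shorten axons broadly, with the posterior ones worst affected. Scattered defects beside full-length neighbors do not fit that pattern, and your Cas9 siblings share the injection stress.

If myt1 had no role, I would expect nearly intact arrays in both groups, unless the guides caused damage of their own. Cas9 alone does not control for DNA cutting or off-target edits, so this remains possible. General toxicity sufficient to remove two axons in seven segments would probably also give malformed somites or visible cell death, while an off-target explanation requires frequent disruption of another gene needed by these neurons. Neither is the likeliest reading, and patchy defects are what you would expect from mosaic editing of a relevant gene.

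The result would support the conclusion that myt1 function contributes to normal primary motor axon development, with the usual provisional status of a phenotype in injected embryos. It would not tell you whether myt1a, myt1b or both are responsible, whether they act within the motor neurons, or whether the defect lies in outgrowth as opposed to specification or survival. Checking for GFP-positive cell bodies in the affected segments would help with that last question, and independent guides or stable mutants would confirm the gene assignment.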